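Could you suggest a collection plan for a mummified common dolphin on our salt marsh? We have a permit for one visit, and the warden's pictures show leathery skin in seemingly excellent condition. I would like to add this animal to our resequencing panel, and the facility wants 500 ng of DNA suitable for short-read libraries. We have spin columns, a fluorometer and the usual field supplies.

Most people would drop skin in ethanol and submit the most concentrated extract. However, weathered skin can give plentiful, clean DNA that is badly broken, which a fluorometer cannot reveal. In mummies, frozen muscle can retain longer fragments than either skin or muscle in ethanol.

Bag deep muscle from the back and store it at −20 °C with no preservative. Expect low yields, and collect several extractions' worth to help reach 500 ng. Not every lab finds this advantage, so run your muscle DNA beside a skin extract on a gel before submitting.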